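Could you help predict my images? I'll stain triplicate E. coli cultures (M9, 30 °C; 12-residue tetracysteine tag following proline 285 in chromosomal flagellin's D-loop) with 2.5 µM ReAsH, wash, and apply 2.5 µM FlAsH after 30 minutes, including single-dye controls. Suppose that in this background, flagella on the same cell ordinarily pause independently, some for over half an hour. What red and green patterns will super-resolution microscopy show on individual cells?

Let's draw a filament and ask what the colours report. Each dye lights up when it binds an available tetracysteine tag, and new flagellin travels through the hollow filament to assemble at the far tip. ReAsH therefore marks what existed at the first staining, and FlAsH marks what was added afterwards.

Could the tag itself spoil growth? Every subunit carries it, so a serious defect would give us few or stunted filaments. But export and polymerisation depend on flagellin's conserved terminal regions, whereas residue 285 lies in the variable, outward-facing portion, which tolerates much larger changes than twelve residues. Chromosomal expression also keeps the supply near normal. A modest slowing would only shorten our green segments, and a defect severe enough to erase the pattern is unlikely.

Could we get green without growth? FlAsH might fill tags that ReAsH missed, or replace some of it. Binding is tight, though, so exchange should be limited under ordinary washing. Leftover sites would also give green along the red stretch, whereas growth gives a green-only extension beyond it. Our single-dye controls cover bleed-through.

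Could we miss real growth? At a rough rate of tens of nanometres per minute, half an hour adds several hundred nanometres or more, which we can comfortably resolve. Breakage during washing might remove an occasional tip, but gentle handling should keep that minor.

So we expect a mixture on individual cells. Many flagella will have a red segment next to the body and a green tip, with green lengths differing even between filaments of similar red length. Beside them, some will be entirely red because they paused throughout the interval, including the FlAsH incubation. Shorter pauses will simply give shorter green tips, and any newly started flagella will be entirely green. A red-only filament next to a green-tipped one on the same cell is the signature of independent pausing.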